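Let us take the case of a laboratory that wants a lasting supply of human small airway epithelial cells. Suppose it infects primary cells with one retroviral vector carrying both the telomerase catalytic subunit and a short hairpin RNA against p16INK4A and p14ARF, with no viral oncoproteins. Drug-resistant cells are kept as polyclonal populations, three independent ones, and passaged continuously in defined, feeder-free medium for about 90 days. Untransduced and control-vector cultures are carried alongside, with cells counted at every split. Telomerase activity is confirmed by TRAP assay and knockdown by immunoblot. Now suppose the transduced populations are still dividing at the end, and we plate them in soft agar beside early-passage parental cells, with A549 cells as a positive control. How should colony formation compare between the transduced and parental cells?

Soft agar denies cells a surface to grip, and normal epithelial cells need that attachment to survive and divide. Telomerase maintains telomeres, while p16INK4A and p14ARF knockdown relaxes growth arrest. These changes extend lifespan, but anchorage independence generally also requires a strong oncogenic signal, such as activated RAS, which we have not supplied.

We might wonder whether 90 days of passaging could supply that signal through genomic instability. Telomerase, however, protects against the telomere erosion that drives end-to-end fusions, and p53 can still respond to DNA damage without ARF. Some cells may gain or lose a chromosome, but to change our result they would have to acquire transforming changes and become a substantial part of the population. That is unlikely in three months of attached culture, with no direct selection for growth in suspension.

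We therefore expect all three transduced populations to resemble the parental cells, remaining as single cells or tiny clusters with few or no colonies after two to three weeks, while A549 cells form many.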